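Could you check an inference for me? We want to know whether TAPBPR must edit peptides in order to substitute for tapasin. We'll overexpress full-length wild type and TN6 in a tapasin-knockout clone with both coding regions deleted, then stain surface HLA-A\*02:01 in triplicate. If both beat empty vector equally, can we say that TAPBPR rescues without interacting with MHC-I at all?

Leftover tapasin would be most people's worry, but your deletion excludes it.

My concern is that you equate a damaged function with a missing one. Whatever survives the damage can sustain a process, which then looks independent of it. A Sema6a gene trap in mice spares retinal cells that a true deletion affects, probably because the trap retains some function. TN6 is your trap, and you could wrongly dismiss an interaction that it only partly removes.

So no. TN6 loses binding to folded MHC-I, but with its own transmembrane domain and tail it still rescues, probably by chaperoning nascent MHC-I. Keep empty vector as your baseline and consider a core-disrupting mutant as the inactive protein. To address editing, put both luminal domains on the HLA-G transmembrane domain, so that they reach the surface. Expect wild type to rescue and TN6 to fail, and confirm that before relating the signal to editing.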